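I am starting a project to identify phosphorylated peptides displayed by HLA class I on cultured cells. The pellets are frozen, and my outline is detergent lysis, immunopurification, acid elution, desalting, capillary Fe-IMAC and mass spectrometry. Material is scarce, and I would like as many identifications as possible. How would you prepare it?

Make the desalting step a hydrophilic interaction (HILIC) tip, since conventional C18 can sacrifice water-loving peptides yet keep detergents and polymers that dampen ionization. Bind to polyhydroxyethyl aspartamide in 90% acetonitrile with 20 mM ammonium formate (pH 3), wash with the same, and release with 50% acetonitrile/0.2% acetic acid.

Earlier, at lysis, include 100 U/mL Benzonase and 2 mM MgCl₂ without EDTA, so DNA does not clog your capillary. Before enrichment, esterify the dried peptides twice in anhydrous 3 M methanolic HCl under a hood, stopping each round at 15 minutes to limit byproducts.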